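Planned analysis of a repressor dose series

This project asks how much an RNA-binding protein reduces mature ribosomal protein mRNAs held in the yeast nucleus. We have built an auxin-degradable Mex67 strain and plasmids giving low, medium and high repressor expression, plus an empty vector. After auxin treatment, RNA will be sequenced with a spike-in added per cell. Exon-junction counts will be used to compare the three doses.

Delete RRP6 in the degron strain, and harvest while empty-vector cells retain ample spliced RNA. Otherwise the nuclear exosome may destroy trapped transcripts in every culture, making all doses look ineffective.

We will pilot empty vector to find the earliest time when old cytoplasmic mRNA has largely cleared and a severalfold drop remains measurable. Repression will be 1 − S(dose)/S(empty vector), using matched, spike-normalised junction counts as S.

Extension to degrons is an inference, and results across labs are mixed. We will first verify that the deletion raises blocked control levels and the repressor lowers them again.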